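Read hastily, a nitric oxide reductase that fails to speed up with valinomycin moves no charge across its vesicle membrane. Valinomycin removes the opposing voltage, after all, so a charge-moving enzyme should accelerate. But it can also inhibit this enzyme directly, cancelling the gain. I note that a reagent with two actions yields one number, however tightly the replicates agree.

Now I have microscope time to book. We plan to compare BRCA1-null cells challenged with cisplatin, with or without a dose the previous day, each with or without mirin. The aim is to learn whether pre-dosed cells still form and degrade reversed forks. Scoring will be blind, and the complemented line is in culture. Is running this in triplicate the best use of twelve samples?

Here too I would be naming a mechanism from a single drug's effect, and repetition cannot separate two actions that feed one count. Mirin is my valinomycin. Its intended action is to stop MRE11 degrading reversed forks. Its other is to suppress detectable gaps behind forks, possibly sending repriming forks toward reversal. Where valinomycin hides an effect, mirin would enlarge one, so I could reproducibly "recover" forks that would never have reversed without it. And since MRE11 itself serves both pathways, swapping inhibitors may not help.

Mirin rescue cannot distinguish degraded from rarely formed, so I'll replace the mirin samples with complemented cells, whose reversed forks are protected without it. That makes two lines, two dosing schedules and three repeats. The repeats matter, because proficient cells may lose only about a third of their reversal. I'll score internal gaps in all twelve, and schedule matching fibers to measure degradation independently: IdU for 20 minutes, then CldU plus cisplatin for 60.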